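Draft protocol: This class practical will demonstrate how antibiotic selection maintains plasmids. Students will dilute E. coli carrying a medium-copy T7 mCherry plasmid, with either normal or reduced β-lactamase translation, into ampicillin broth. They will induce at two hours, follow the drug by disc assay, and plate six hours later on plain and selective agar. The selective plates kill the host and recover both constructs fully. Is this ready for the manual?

Comments: One might expect the plates to kill the less resistant carriers, but you have specified full recovery.

The weakness is that the demonstration varies its supposed cause indirectly, through a handle that moves something else too. Such an exercise can work perfectly every year and teach a false explanation, because nothing in it allows that explanation to fail.

Your handle is β-lactamase expression, which sets both the lifetime of ampicillin and the load on each carrier. Students will see larger inhibition zones alongside better retention, and will write that the drug held back plasmid-free cells. But in induced T7 cultures, the weakened marker keeps essentially its whole advantage in drug-free broth, probably because it is cheaper to make. The class cannot attribute the gain to selection without that control, so revise the aim to "test whether" and make these changes.

1. Assign each construct to four flasks: ampicillin alone, inducer alone, both and neither.
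2. Plate at induction and three and six hours later. Treat an overnight sample as an extra, since both cultures may be mostly plasmid-free by then.
3. Divide selective by plain counts, and calculate the weakened marker's gain separately with and without ampicillin.
4. Use the drug assay to find when ampicillin falls below the host's minimum inhibitory concentration, without extrapolating from a half-life.
5. In the marking scheme, accept selection only if the gain falls without the drug. For similar gains, expect "independent of selection", with reduced burden offered as a hypothesis.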